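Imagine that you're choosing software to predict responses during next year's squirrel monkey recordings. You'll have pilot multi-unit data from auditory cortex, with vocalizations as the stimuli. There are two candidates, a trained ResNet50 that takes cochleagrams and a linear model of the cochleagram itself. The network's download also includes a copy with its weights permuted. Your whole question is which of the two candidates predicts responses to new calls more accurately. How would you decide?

Some of you will be eyeing that permuted copy. With this architecture and these animals, permuted weights do predict worse than a default initialization, especially for calls. If we were measuring what training contributes, using that copy would inflate our answer, and we would build a fresh network containing nothing learned.

But look at the question again. We are choosing between a trained network and a linear model. Write down their two scores, and you'll see that no untrained network appears in either. Its score could double or drop to zero without affecting our choice.

So we do the familiar thing. Give the linear model a good, finely resolved cochleagram, so that the contest is fair. Fit time-lagged ridge regressions to that cochleagram and to the network's activations, using the same time bins and the same folds. Select the ridge penalties and the network layer using only the training calls. Then compare predictions on the held-out calls, site by site.

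Leave the control as it is, and install whichever candidate predicts those calls better.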